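When two routes lead to one outcome, closing either may change little, and its importance is easily missed.

Cell biologists see this when they remove AP-1, which sorts proteins leaving the Golgi. Export can continue at full speed because microtubule-dependent tubules carry cargo away, apparently unsorted. With microtubules disrupted, the same knockout takes clearly longer than controls.

Drug designers see it with molecules that summon two enzymes to dispose of a protein. A stereoisomer that summons only one can outperform the original, probably by reaching higher concentrations in cells. The intervention thus seems to strengthen the route that it spares.

Exercise

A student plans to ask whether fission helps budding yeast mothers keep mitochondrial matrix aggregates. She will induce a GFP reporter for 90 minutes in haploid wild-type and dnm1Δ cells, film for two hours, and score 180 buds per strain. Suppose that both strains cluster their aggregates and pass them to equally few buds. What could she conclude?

Solution

She has removed one route and recorded outcomes that another could equally produce, so equality cannot show that the first is idle. Fission corresponds to AP-1, and mitochondrial nets to the escape tubules. As with the stereoisomer, the intervention favours the alternative: fusion with no fission to balance it builds the nets, and aggregates concentrate inside them. She could say that this mutant retains aggregates, but calling fission dispensable would be a mistake.

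Because nets can mask or reverse the defect, she needs a strain without fission that is still tubular. She should delete FZO1 in her dnm1Δ background, confirm the shape, and repeat the comparison at matched starting aggregate counts. Slower clustering and greater inheritance would support a role for remodeling, though not for fission alone, since fusion is also gone. She should add dnm1Δ mgm1Δ, believed to have a discontinuous matrix, to probe the residual clustering. There she can expect almost none, and the most inheritance.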